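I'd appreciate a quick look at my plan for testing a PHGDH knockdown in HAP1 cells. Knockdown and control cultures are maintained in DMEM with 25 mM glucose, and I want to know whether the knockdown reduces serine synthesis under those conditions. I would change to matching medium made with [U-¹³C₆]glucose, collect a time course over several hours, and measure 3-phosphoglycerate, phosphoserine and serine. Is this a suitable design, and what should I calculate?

Yes, go ahead with that design. Choosing a tracer gets harder when a defect shows on galactose and is masked by growth on glucose. In that setting, a glucose pulse of only minutes can be useful, but it introduces a new sugar. Your cells already grow on glucose, and that is the condition you want to understand, so the labeled medium simply continues their usual nutrition.

Keep the glucose concentration, serum and amino acids the same across the change, and harvest both groups at similar densities. At each time, wash quickly and extract with 4:1 methanol/water at −20 °C. Ion chromatography–MS suits the two phosphorylated metabolites, and HILIC–MS suits serine.

Correct the peak areas for natural abundance, then divide each metabolite's M+3 by its total from M+0 through M+3. Plot those fractions against time and report pool sizes with them. If labeled serine accumulates more slowly in the knockdown while 3-phosphoglycerate labels comparably, conclude that the knockdown reduces serine synthesis in glucose medium.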